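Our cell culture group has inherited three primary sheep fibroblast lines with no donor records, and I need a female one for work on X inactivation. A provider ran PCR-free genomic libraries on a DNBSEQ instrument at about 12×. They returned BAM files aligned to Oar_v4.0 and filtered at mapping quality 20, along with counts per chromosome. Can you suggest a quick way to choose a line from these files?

The detail that matters is Oar_v4.0. Against that assembly, normal XX sheep DNA shows only about three quarters of autosomal coverage on the X, and XY DNA a little over two fifths. The human female threshold of 0.80 could therefore reject a suitable line, or make you suspect partial X loss in culture.

For each line, divide counts by chromosome lengths, then take the ratio of X to every autosome. Calculate the mean of the 26 ratios, Rx, and its bounds, Rx ± 1.96 × SD/√26.

Thresholds should ideally sit in the gap between observed male and female clusters, but three lines cannot define those. Use this assembly's starting values: a lower bound above 0.65 means XX, an upper bound below 0.50 means XY, and anything else is unresolved. A narrow interval near 0.74 supports a female donor and does not by itself imply mosaicism.

These values are provisional, particularly on a different pipeline, so ask for a known ewe and ram processed identically. Choose a line that matches the ewe, and investigate any that matches neither.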